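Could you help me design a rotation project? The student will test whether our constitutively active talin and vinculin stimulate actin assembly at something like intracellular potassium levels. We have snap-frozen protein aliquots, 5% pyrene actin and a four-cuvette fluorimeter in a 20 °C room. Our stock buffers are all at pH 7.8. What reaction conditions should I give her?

Your target describes the cell by a single variable, leaving the room and the stock shelf to decide the others. That is risky whenever the neglected variables counteract the chosen one, because you then measure its cost with none of their benefit.

Potassium chloride probably loosens electrostatic contacts here, while a warmer, less alkaline solution may provide more nuclei for the complex to hold together. With your defaults she would see no nucleation by 75 mM KCl, and might decide that intracellular salt forbids it.

That would be a false negative from matching salt alone. Have her combine 100 mM KCl with 37 °C and pH 7.0, where this pair stimulates assembly strongly. She should adjust the buffer warm, prewarm the mixture, and compare actin alone, each protein and the complex. Give her an activity control as well: the same aliquots in 25 mM KCl, pH 7.8, at 20 °C.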